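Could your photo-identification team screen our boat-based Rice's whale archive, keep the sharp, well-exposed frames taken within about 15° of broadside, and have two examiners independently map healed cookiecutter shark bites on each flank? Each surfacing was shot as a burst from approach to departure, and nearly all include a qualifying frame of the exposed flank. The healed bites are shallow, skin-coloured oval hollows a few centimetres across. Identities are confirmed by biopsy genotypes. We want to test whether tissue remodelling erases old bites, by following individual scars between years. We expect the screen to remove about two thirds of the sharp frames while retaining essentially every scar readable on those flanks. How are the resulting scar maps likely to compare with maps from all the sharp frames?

Let's start with what the screen does well. Broadside frames minimise foreshortening and make positions easier to map, and nearly every surfacing has one, so we should lose few flanks. Genotypes take care of mistaken identity. If these were contrasting pigment marks, the other frames might well be largely redundant.

But they're shallow hollows the same colour as the surrounding skin, so what makes one visible? It has to be shading, or a distortion in the reflection from wet skin. Both depend on how the surface lies relative to the light, and the reflection also depends on where the camera is. As the boat passes and the whale rolls and arches, a hollow can stand out in one frame and vanish in the next. Nothing makes broadside the best angle for every patch of a curved flank, and an exposure screen might even reject the sheen that reveals a dent.

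Would the oblique frames be too compressed to help? At 30° from broadside a scar keeps about 87% of its width, and at 45° about 71%, so many should remain resolvable. The two thirds we'd discard therefore include usable views under different reflections, as well as moments when spray or water has cleared. Keeping a good picture of each flank doesn't mean keeping every readable scar.

Two examiners won't rescue that, because both can agree on a smooth-looking patch where the photograph shows no relief. Nor will the misses cancel between years when we're following individual scars. A bite visible one year and unfavourably lit the next would look erased, which is exactly the effect being tested. A bite that merely became shallower would be especially vulnerable.

So I'd expect the screened maps to contain fewer scars and show more false disappearances and appearances, though I can't put a size on the difference. I'd have the examiners map from all the sharp frames in each burst, using the broadside frame as the positional template. We should score a scar as lost only when its site is clearly seen in several later views that reveal comparable surface relief, and otherwise call it unreadable.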